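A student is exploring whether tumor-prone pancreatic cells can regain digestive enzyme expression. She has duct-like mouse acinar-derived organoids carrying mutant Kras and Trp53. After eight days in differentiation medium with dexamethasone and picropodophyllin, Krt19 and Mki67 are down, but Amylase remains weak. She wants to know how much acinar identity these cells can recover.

**Does weak Amylase prove that the mutations prevent recovery?**

No. Both drugs set redifferentiation in motion but inhibit subsequent maturation, so her schedule could be contributing.

**What should she change?**

She should confine 10 µM dexamethasone and 0.2 µM picropodophyllin to days 0–4, then fully replace the medium without them on days 4 and 6.

**Which measurements answer her question?**

She needs Amylase and Cpa1, since Krt19 and Mki67 decrease with or without withdrawal. Mutant organoids recover only transiently, so she should sample on days 0, 4, 6 and 8.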